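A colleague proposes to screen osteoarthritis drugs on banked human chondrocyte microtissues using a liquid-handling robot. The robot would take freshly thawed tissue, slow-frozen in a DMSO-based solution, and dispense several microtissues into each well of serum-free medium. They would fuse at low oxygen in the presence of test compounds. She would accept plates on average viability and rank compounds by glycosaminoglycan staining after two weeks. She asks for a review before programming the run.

A quick ranking would mistake the matrix of injured tissue for the normal baseline. Dispensing thawed microtissues straight into serum-free medium kills surface cells, weakens staining and leaves glycosaminoglycan-poor seams that persist. Average viability stays high enough to conceal this, so damaged plates could pass her check.

The program needs three more reservoirs, all at 37 °C. After a 37 °C thaw, wash each millilitre in 10 mL of DMSO-free medium containing 90% fetal bovine serum. Hold for five minutes in 50% serum and five in 10%, then wash into the serum-free medium. Set the oxygen to 2%.

Run one drug-free plate alongside never-frozen tissue. Use confocal live/dead imaging with an ethanol-killed control at the start, and Alcian blue on day fourteen. If dead rims and seams appear together, the rims are the likeliest culprit, and she should recheck wash temperatures and timing. If even the fresh tissue has pale joints, she should verify the oxygen. If rims are alive and joints resemble the fresh ones, she should start the screen.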